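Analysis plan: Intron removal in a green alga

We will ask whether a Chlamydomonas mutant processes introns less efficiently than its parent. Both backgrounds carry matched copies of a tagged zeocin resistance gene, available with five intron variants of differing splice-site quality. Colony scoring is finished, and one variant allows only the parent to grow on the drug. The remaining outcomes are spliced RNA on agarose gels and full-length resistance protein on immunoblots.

We will select reporters separately for each outcome, because resistance may require too little product to detect even in the parent. Since the useful range is unknown here, a pilot will assay all five variants in both backgrounds.

Colony comparisons will use the weak variant. Molecular comparisons will use an intermediate variant with parental product well above background and reduced mutant product, regardless of whether both strains resist zeocin. We will confirm that comparison in fresh cultures and report every variant. Two blank lanes will be recorded as below detection and will prompt a stronger reporter.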